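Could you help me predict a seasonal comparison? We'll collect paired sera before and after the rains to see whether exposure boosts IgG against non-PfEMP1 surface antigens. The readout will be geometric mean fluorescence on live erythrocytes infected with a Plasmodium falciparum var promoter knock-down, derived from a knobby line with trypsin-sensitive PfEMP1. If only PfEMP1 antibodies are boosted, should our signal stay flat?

That prediction needs "turned down" to mean "absent". Most blocks on expression let something through, and a strong probe will find it. In plants, a decoy start codon meant to prevent translation still permits some, probably because ribosomes occasionally skip it.

What slips through for you is probably PfEMP1, which appears to account for around half the knock-down's binding. Your signal could therefore rise, mimicking a boost against other antigens.

For a readout that should stay flat, pretreat the knock-down with 10 µg/mL TPCK-trypsin for 15 minutes at 37 °C, then inhibit and wash. You needn't sacrifice RIFINs, which reportedly persist at this concentration although 1 mg/mL cuts them. Run both sera from each pair together on these cells, or on a matched SBP1 trafficking knockout.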